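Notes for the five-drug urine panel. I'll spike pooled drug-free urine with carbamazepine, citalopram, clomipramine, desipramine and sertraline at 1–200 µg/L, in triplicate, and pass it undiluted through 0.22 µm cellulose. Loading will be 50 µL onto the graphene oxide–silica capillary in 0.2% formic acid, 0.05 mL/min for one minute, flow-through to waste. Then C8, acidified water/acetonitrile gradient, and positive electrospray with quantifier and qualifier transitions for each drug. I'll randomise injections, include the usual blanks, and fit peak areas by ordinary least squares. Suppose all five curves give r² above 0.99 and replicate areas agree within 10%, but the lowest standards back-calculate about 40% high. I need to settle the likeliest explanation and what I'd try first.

Consider what a drug molecule in your lowest standard meets. It waits in urine, where these five are reasonably stable, then touches the tube, filter and graphene oxide. Sertraline and clomipramine in particular can stick along the way. A constant fractional loss only changes the slope, although saturable loss could bend the curve enough to make the bottom read high. I wouldn't expect that to affect neutral carbamazepine and four amines so similarly.

The molecule then elutes with whatever urine components survived loading. Could those be counted as drug? They would need matching retention times and transitions for all five compounds, and would appear in your urine blank. Also, every standard uses the same pool, so a constant contribution goes into the intercept and cancels on back-calculation. That makes interference unlikely.

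Finally, its signal enters the regression. A 40% error at 1 µg/L is only 0.4 µg/L, or 0.2% of your top standard, where a 5% deviation is 10 µg/L. Ordinary least squares minimises absolute errors, so slight scatter or curvature higher up easily shifts the intercept that much while r² stays above 0.99. A shared spiking mixture can push all five curves the same way.

The likeliest explanation is the unweighted fit across a 200-fold range. Refit your existing areas with 1/x and 1/x² weighting and compare percentage residuals at each level. I'd expect 1/x² to bring the lowest standard within ±20% and the rest within ±15%. Only if systematic curvature remains would I compare urine spiked before and after filtration.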